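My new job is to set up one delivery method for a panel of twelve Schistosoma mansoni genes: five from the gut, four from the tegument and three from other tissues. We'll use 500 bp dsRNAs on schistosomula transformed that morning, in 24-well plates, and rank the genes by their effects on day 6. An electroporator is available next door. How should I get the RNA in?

I have to decide between loading once and supplying continuously. A dramatic loading step is easy to mistake for the effective one when published methods also leave the reagent around afterwards. Without that lingering dose, the effect can shrink, and shrink unevenly between targets.

If I pulsed and washed, I might get half knockdown in the tegument and 0–15% in the gut. My ranking would then partly reflect delivery, and the five gut genes could look dispensable.

For larvae this young, it can be the soak that does most of the silencing, probably by way of early feeding. Soaking alone gives over 75% in both tissues, so the electroporator can stay next door. Each well gets about 400 worms in 1 ml of Basch 169, with 5% serum and 30 µg/ml dsRNA throughout the six days. For the other three genes I'll expect only 40–75%.

Other groups haven't all seen the same, so I'll pilot every gene by qPCR against an irrelevant dsRNA before ranking anything.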